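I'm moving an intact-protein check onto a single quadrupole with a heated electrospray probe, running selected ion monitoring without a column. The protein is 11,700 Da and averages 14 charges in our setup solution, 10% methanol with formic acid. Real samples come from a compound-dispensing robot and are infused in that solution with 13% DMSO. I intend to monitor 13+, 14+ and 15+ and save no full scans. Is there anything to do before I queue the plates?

Acquire one full scan at 13% DMSO before fixing the channels. Charge is set in the spray, so a quadrupole faces the same solvent effects as any other analyser, and selected ion monitoring cannot show where missing signal went. Around 5–15% DMSO can lower the charge of acid-unfolded proteins, despite its reputation as a low-volatility supercharging additive.

Scaling 14 by 0.85–0.9 suggests an average of about 12–12.5. That would make 11+, 12+ and 13+ sensible provisional channels, at m/z 1064.6, 976.0 and 901.0 from M/z + 1.007. The factor may not carry over to your source, and results elsewhere are mixed, so let your scan overrule it.

Use protein in the complete sample solvent, with production temperature, gas and flow settings. Add the intensities of each consecutive trio of charge states and program the strongest trio. It should contain the tallest peak and beat the trios on either side. Finally, rinse the line and reinfuse the setup solution to confirm that the original envelope returns.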